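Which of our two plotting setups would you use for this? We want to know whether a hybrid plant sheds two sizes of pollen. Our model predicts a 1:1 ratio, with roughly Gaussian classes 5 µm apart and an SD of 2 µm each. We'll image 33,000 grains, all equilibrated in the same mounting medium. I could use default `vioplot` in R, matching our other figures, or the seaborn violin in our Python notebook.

Uneven hydration is the familiar hazard in sizing pollen, but equilibrating everything in one medium takes care of it.

The choice looks cosmetic, yet your evidence will be whether a fitted outline narrows in the middle. Every routine that draws one decides how much detail to iron out as noise. When the true narrowing is gentle, that hidden decision can determine whether you see it.

Your predicted classes are 2.5 SD apart, so their waist will be gentle indeed. Nothing about violins in general says which routine keeps it. As a matter of experience, with equal groups and about this many points, seaborn shows two modes and default `vioplot` shows one, probably because it smooths more. The R figure could lead you to abandon a correct model, and 33,000 grains would make the mistake look well supported.

Use seaborn, and never describe the pollen as unimodal merely because `vioplot` gives one bulge. Defaults can change between versions, so first plot 33,000 simulated diameters from your model and confirm that your installation shows both classes. For the real grains, take the unrounded diameters into R and run `diptest::dip.test(x)`. If the model is right, it should return a small p-value, although a gap of 4.8 µm would already be borderline. Cross-check the shape with `DataVisualizations::MDplot` or a finely binned histogram, and report the test result along with the plotting function and its version.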